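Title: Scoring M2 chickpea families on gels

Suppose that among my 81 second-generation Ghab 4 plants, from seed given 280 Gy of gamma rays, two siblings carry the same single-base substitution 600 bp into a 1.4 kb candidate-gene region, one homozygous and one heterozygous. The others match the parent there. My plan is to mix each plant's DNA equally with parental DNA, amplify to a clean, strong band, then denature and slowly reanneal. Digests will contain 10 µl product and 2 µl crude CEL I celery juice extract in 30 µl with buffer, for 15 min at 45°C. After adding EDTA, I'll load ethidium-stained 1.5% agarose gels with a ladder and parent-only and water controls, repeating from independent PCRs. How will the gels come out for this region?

CEL I cuts at mismatches in heteroduplexes, which form when mutant and parental strands reanneal. Adding parental DNA makes half the homozygote's alleles mutant, giving about 50% heteroduplex. For the heterozygote, a quarter are mutant, giving about 38%.

Could crude extract and agarose miss that? It would take nearly inactive extract or very little DNA. Celery juice extract cleaves single-base mismatches under conditions like yours, and although cutting is partial and varies with the mismatch, you have a strong product and no dilution by pooling plants. Even a fraction of those heteroduplexes should yield visible fragments, and their sizes separate easily on 1.5% agarose.

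Both siblings should therefore show a remaining 1.4 kb band plus two fainter bands at about 800 and 600 bp, recurring in independent PCRs. The heterozygote's fragments may be slightly weaker, but not enough to assign zygosity reliably. The other 79 plants and the parent-only control should show just the 1.4 kb band, perhaps with a light smear, and the water lane should be blank.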